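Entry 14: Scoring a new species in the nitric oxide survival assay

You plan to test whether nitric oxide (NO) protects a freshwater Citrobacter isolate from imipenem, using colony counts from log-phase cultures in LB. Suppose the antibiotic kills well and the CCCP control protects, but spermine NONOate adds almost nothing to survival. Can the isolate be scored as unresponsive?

Not yet, because rich broth can conceal strong protection. In E. coli and Salmonella, a donor dose with little effect there allows most cells to survive imipenem in minimal glucose medium. The evidence covers a single strain of each, so for Citrobacter this is a possibility to check.

Confirm that the isolate grows in minimal E salts with 0.4% glucose. Grow it to log phase in that medium and in LB with 4% glycerol, and dilute each culture into its own medium. In both, set up no treatment, 750 µM donor, 12.5 µg/ml imipenem and the combination, keeping your CCCP controls in LB. Count colonies at the start and after 2.5 hours. Make sure imipenem kills in each medium, and use less donor if it is lethal alone.

Compare surviving fractions with and without donor within each medium. If neither shows protection, verify NO delivery before recording a negative for those two media. If protection is much stronger in minimal medium, score the isolate as showing medium-dependent tolerance and list both recipes.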